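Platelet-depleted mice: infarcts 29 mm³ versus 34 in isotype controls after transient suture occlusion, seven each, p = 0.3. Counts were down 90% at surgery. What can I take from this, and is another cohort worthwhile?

The result is inconclusive. Assuming a t test, your numbers imply an SD near 9 mm³ and a 95% confidence interval running from about 15 mm³ smaller to 5 mm³ larger with depletion. That covers both no effect and substantial protection.

I wouldn't run another seven per group. For 80% power at that SD, you need roughly 48 per group to detect the 5 mm³ you saw, or 13 per group to detect 10 mm³. Another cohort is worthwhile if a reduction of about 30% would change your next step. In that case, I'd run 15 or 16 per group to allow for losses, randomised, blinded and analysed as a separate experiment.

First, check what your existing animals can tell you:

- Look for bleeding in the slices and compare deaths and exclusions, since severe thrombocytopenia can cause haemorrhagic transformation and losses can bias the means.
- Check counts at the endpoint if you have them. A small residual platelet population can still support thrombosis, so 90% depletion may not remove their contribution.
- Confirm that Doppler drops and temperatures matched. Depleting antibodies can cause acute reactions with hypothermia, so dose about a day before surgery next time.
- Check reflow in the controls. Bare nylon blocks mainly mechanically, so near-complete recovery may mean little thrombosis to prevent. To encourage it, dip heat-blunted tips repeatedly in 1 mg/ml fibrillar aggregometry collagen and air-dry, to about 5 µg each. This changes the model and isn't well established, so pilot against bare tips for a lasting flow deficit.

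If your real question is whether platelets drive the injury, I'd spend the animals on GPIbα blockade with Fab fragments or on targeting GPVI. Both can reduce infarcts in the standard model without the bleeding risk of profound depletion.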